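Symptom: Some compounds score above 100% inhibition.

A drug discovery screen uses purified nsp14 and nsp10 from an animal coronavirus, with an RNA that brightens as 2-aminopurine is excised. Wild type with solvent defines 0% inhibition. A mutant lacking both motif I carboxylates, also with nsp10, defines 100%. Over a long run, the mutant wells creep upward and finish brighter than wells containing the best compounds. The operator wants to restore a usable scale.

Possible cause: The reference wells may be digesting RNA. Discarding the protein as contaminated is premature, because some coronavirus motif I mutants can retain activity, especially with plentiful nsp14 or nsp10. Evidence is mixed even for SARS-CoV-2 D90A/E92A, which can appear fully inactive by FRET or gel. Check your own enzyme, and align the constructs before comparing residue numbers.

Diagnosis: Purify the two subunits separately. At matched concentrations, incubate substrate with nsp10 alone, mutant alone, wild type alone, and each nsp14 with nsp10. If one component reproduces the creep, suspect RNase in that stock. If the creep requires the mixture, intrinsic catalysis is supported, although carryover of wild type remains possible. Examine the same stock by FRET or gel as well.

Conditions: Begin with roughly 10 µM duplex RNA, 0.01–0.1 µM nsp14, ten times as much nsp10, and 2 mM magnesium at 30°C. Use 310 nm excitation and 380 nm emission. Continue far past the wild-type plateau, particularly with a penultimate reporter, whose two required cuts delay the signal.

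Remedy: Let substrate without enzyme define complete inhibition. With that reading as F_RNA and equimolar free reporter as F_free, convert each signal F using (F − F_RNA)/(F_free − F_RNA). Compare lags and the linear slopes that follow, per unit enzyme. If a compound still reads below the blank, test whether it quenches free reporter.

Prevention: Avoid scoring late endpoints. To a first-order approximation, conversion is 1 − exp(−3rt/T), where r is the rate relative to wild type, t is elapsed time, and T is the time wild type takes to reach 95%. A hypothetical reference with 5% activity would consume about half its RNA by 5T. Log each mutant batch as having detectable or undetectable activity, with the conditions and detection limit.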